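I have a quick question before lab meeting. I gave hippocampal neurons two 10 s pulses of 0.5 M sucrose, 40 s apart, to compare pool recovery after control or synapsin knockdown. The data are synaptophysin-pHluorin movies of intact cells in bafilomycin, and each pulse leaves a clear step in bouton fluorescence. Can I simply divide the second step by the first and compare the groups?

Yes, you can. That ratio needs extra care when release is measured as a large whole-cell current, because sucrose can raise the pipette's access resistance and shrink the second response. Your signal is fluorescence from intact cells, so that error cannot arise.

Register the movies, subtract background, and measure each step from its own preceding baseline, using the same boutons once their shape has recovered. Divide the second step by the first, average within each coverslip, and compare the groups across independent cultures. Report this as recovery of sucrose-evoked release at 40 s.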